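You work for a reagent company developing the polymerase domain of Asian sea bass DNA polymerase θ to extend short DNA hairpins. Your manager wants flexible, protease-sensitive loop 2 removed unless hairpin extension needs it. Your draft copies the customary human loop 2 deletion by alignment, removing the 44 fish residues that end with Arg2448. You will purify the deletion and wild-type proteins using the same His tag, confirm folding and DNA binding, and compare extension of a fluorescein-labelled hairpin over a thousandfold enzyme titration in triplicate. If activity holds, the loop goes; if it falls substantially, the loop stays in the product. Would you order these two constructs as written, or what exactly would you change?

Your titration has plenty of range for this decision. A thousandfold span should reveal a tenfold loss even if the highest concentrations exhaust the hairpin, and triplicates should separate that from pipetting error. The shared tag and fluorescein label affect both proteins, so neither is a likely source of a false difference.

The deletion boundary deserves more thought. Forty-four residues ending at 2448 means removing 2405 to 2448. Most of a flexible, protease-sensitive stretch may contribute little, but its last residue lies where the chain rejoins the ordered polymerase core. In this family, the segment just after loop 2 carries a conserved arginine positioned to contact the primer backbone. Arg2448 could well be that residue, although I have not inspected your alignment. Copying the customary human boundary would then remove a primer contact along with the loop.

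Losing one such contact could cost one or two kilocalories per mole, or roughly five- to thirtyfold in productive primer engagement. A short hairpin, with few base pairs holding its end in place, would be particularly exposed. Your controls would not reliably catch this, because the protein could fold normally and bind DNA through its many other contacts while positioning the primer poorly. You would see a substantial fall and keep a protease-sensitive loop in the product because of one neighbouring residue.

Keeping the arginine costs almost nothing. It adds about 3.5 ångströms of backbone, which should ease closure of the junction, while still removing 43 of the 44 residues. One basic residue beside the folded core is unlikely to preserve much protease sensitivity.

Order the wild type as written, but change the deletion to residues 2405–2447, retaining Arg2448. Run the comparison and apply your decision rule unchanged. I think it likely, though unproven for your hairpin, that this arginine helps hold the primer, so deleting it risks making a dispensable loop look essential.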